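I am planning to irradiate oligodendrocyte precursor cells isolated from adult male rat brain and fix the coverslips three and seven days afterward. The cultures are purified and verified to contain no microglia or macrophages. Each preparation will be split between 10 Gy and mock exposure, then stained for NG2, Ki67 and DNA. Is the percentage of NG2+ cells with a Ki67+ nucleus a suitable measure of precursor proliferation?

Yes, it is. That readout needs extra care in adult rat brain sections, where dividing microglia can label for NG2 and pass for precursors, branches and all. Your cultures contain neither microglia nor macrophages, so those cells cannot enter the count, and an Iba1 exclusion would remove nothing.

Choose fields systematically on coded coverslips, divide the NG2+/Ki67+ count by the total NG2+ count, and multiply by 100. Compare irradiated and mock cultures on each day, using independent preparations as replicates. Go ahead with the panel you have.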